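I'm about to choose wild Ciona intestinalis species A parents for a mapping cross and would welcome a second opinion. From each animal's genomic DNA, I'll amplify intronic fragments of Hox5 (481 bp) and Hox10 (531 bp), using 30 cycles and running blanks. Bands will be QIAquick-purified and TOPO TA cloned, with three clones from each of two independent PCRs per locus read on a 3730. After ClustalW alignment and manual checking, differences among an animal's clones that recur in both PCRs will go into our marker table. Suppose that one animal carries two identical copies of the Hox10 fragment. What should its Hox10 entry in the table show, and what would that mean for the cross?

Its Hox10 entry should show no polymorphisms. The fragment won't distinguish that parent's two chromosomes, so you couldn't use it to follow their segregation in the offspring.

Individual clones may still differ, because 30 cycles with Taq can leave, very roughly, up to one error per 531 bp clone. However, those errors arise at scattered positions, and even an early one shared by several clones is confined to its own reaction. The same change is very unlikely to turn up in both independent PCRs, so your recurrence rule should remove them and leave a single consensus sequence.

The animal can still be a parent. It could be informative at Hox5, and a mate heterozygous at Hox10 would let you map that locus through the mate's meioses. To measure Hox5–Hox10 recombination in the first generation, though, you need a parent heterozygous at both, so choose one with confirmed differences in both fragments, or screen another Hox10 intron in this animal.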